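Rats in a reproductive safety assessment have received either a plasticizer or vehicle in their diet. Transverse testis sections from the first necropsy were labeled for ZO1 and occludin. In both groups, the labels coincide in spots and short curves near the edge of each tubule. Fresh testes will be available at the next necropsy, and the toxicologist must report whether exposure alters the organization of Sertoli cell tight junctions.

Begin with how the image arises. Each Sertoli cell joins its neighbors along a belt, and together the belts form a mesh parallel to the tubule wall. A transverse slice yields a spot where it crosses a belt and a curve where it briefly follows one. An intact mesh therefore already looks interrupted.

Now imagine breaking the belts while leaving both proteins in the remnants. The slice still yields coincident basal spots and curves. Since both states can give the same picture, sections establish position but cannot establish even gross integrity. The missing information lies along the wall, so we must view whole tubules face-on.

1. Remove the tunica albuginea from a fresh testis and separate the tubules in PBS.
2. Clear interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature, and wash.
3. Fix in 1% paraformaldehyde in PBS with 2 mM calcium chloride for 5 hours at 4°C, and wash.
4. Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes, and wash.
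5. Block for 1–2 hours in PBS containing 5% BSA, 10% fetal bovine serum and 0.1% Tween 20.
6. Label ZO1 and the Sertoli nuclear marker WT1 overnight at 4°C. Wash, add secondary antibodies for 1–2 hours, wash and mount.
7. Make maximum-intensity projections of confocal stacks through the junctional layer, omitting the far wall, which could fill gaps.
8. Compare continuous borders with fragments in several regions per rat, because junctions change with stage.

These conditions come from mice, so confirm that control rat tubules processed alongside show a connected mesh. Evidence for the approach is limited to severe disruption, and mild defects might escape it. Check sections for germ cell loss, which may also alter the pattern. Finally, continuous ZO1 proves neither membrane contact nor sealing, which require electron microscopy and a tracer test, respectively.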